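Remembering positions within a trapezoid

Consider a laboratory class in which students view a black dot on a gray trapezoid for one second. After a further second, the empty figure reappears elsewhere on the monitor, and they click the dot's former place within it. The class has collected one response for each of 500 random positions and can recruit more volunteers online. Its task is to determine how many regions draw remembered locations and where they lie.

A quick report of four attractors would probably give too few, and put them in the wrong places. A prototype fit returns the number requested, collapsing elongated or adjacent regions into points. Assigning one to each corner changes the locations while preserving the assumption. Plotting the raw clicks helps little, since after one reproduction they may still look uniform.

Serial reproduction makes the structure visible. Treat each click as the start of a chain, present it to a volunteer new to that chain, and pass the answer onward. Continue for about 20 iterations, and longer if successive distributions differ. If people share a prior and sample from their posterior, the chains converge to that prior.

Average Gaussians centered on the final positions, each about 0.025 of image size wide. The resulting density typically has regions of differing strength and elongation toward edges and vertices. Retain peaks that survive halving the set of chains and changing the kernel. Because responses also collect wherever noise is low, verify that nearby errors share a direction more often than chance.

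Present the map with its exposure time and bandwidth. The count belongs to those conditions, and briefer viewing or broader smoothing can reduce it.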